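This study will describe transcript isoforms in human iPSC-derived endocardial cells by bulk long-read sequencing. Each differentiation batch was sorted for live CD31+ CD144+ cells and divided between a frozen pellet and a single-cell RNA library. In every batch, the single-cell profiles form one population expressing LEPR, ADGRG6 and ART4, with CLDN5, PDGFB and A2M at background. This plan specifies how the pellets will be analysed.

We will sequence the pellets as collected and quantify isoforms with batches as replicates. CD31 and CD144 also capture any vascular endothelium in a culture, which would distort an endocardial profile and call for live sorting of LEPR+ CLDN5− cells. Here, single-cell data from the same harvests show no vascular population, so further sorting would have nothing to remove. No correction for mixture will be applied. Results will be reported for fetal-like, endocardial-enriched cells, and any additional batch will have its vascular fraction measured before inclusion.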